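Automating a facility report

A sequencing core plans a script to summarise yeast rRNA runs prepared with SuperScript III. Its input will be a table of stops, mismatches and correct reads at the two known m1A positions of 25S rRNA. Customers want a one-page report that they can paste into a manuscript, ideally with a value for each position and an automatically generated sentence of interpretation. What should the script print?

Stop and mismatch counts reflect both how much m1A is present and how well its position is detected. With SuperScript III, yeast position 2142 gives a much weaker signal than 645 despite equal methylation, so a column headed "percent methylated" would send customers a false difference.

Have the script calculate (stops + mismatches) / arriving reads, counting stopped reads among the arrivals. Head the column "m1A signal (plausible lower bound on methylated fraction)". Let the generated sentence compare signals, and reserve "less methylated" for customers who supply an independent measurement of each site.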